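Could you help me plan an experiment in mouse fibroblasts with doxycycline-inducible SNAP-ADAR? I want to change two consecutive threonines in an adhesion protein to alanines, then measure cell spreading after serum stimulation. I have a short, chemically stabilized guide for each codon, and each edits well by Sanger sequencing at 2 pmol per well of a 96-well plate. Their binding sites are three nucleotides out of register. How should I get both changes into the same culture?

Keep your two guides and transfect them in one mix. Their shared binding region might suggest delivering them on different days or ordering a dual-site guide, but that work is probably unnecessary. These guides appear to bind, edit and leave, so the transcript keeps its edit and becomes available to the other guide. Resistance to nucleases does not imply lasting binding.

1. Add doxycycline 24 hours beforehand and maintain it throughout.
2. Reverse-transfect about 50,000 cells per well with 2 pmol of each guide in 150 µL, or about 13 nM each. Avoid adding extra, because both guides attach covalently to one enzyme pool. Guides that recruit two enzymes can exhaust it at around 5 pmol per well, depending on expression.
3. In parallel, give each guide without its neighbor, making up the total dose with a non-overlapping guide that also recruits SNAP-ADAR.
4. For the spreading assay, transfect both guides again at 48 hours and stimulate at about 72 hours. Old protein must turn over, and editing fades after about three days in rapidly dividing cells. This timing comes from single-guide use, so adapt it to your protein.
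5. Extract RNA, sequester leftover guides with complementary DNA, and then reverse-transcribe, amplify and sequence. Calculate G/(A+G) from the peak heights at each site.
6. If the yields match the controls, proceed. If they fall with any partner relative to your earlier yields, titrate the dose. Try staggering or redesign only if the loss is specific to the overlapping pair.
7. For yields p and q, the doubly edited fraction lies between max(0, p+q−1) and min(p, q). Sequence individual amplicons if your interpretation needs the actual value.

The evidence for this approach is narrow and comes from human cells, and brief binding is an inference. The controls in step 3 will tell you whether it holds in your fibroblasts.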